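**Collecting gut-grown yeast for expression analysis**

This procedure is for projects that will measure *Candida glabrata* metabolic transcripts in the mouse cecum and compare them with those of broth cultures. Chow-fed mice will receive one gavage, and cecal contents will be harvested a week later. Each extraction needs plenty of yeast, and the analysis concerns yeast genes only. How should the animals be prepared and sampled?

Use ampicillin as usual. Antibiotics are a problem when a project needs undisturbed gut bacteria. Such projects should pilot plain water, on which mice can carry roughly 10³ CFU/g in the cecum, although results differ between labs and some see clearance. This project asks nothing about the bacteria and needs abundant yeast, so the higher burden takes priority.

1. House acclimated, eight-week-old mice in filter-top cages with standard chow. The covers limit spread between cages.
2. Supply ampicillin at 1 mg/mL in the drinking water, beginning before gavage and continuing until harvest. It raises carriage, giving more cells to extract.
3. Gavage 10⁸ viable cells on day 0, and plate dilutions of the leftover suspension to confirm the live dose.
4. Give buffered saline to separately housed controls on the same water. Their samples reveal contamination and any assay signal that does not come from the dosed yeast.
5. Plate weighed, homogenized stool on chromogenic Candida agar on days 1, 3 and 7. Use a dilution series to get countable plates, and remember that early counts may reflect the passing dose.
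6. At harvest, set aside a weighed portion of cecal contents for culture and freeze the rest immediately in liquid nitrogen, because transcripts change and degrade quickly.
7. Work out CFU/g as colonies × dilution factor × homogenate volume ÷ (plated volume × mass in grams). Multiplying by the frozen mass estimates how much viable yeast went into each tube.
8. Extract RNA with bead beating to break the yeast cell wall. Process the broth cultures in the same way so that handling does not create differences.

Keep every cage on the same ampicillin regimen, and describe the results as yeast expression in ampicillin-treated mice.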